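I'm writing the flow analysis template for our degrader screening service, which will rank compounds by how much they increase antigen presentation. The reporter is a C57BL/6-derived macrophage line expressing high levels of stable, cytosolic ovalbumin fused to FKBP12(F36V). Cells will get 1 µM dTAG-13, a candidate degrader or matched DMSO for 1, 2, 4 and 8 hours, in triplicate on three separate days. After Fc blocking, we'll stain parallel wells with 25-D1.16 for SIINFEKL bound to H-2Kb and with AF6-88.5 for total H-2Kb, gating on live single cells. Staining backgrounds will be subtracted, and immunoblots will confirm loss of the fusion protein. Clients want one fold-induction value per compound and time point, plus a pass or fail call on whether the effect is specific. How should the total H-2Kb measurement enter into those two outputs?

The AF6-88.5 signal covers H-2Kb loaded with thousands of different peptides, and the SIINFEKL complexes are one part of that total. Dividing by it is tempting, but assumes that total H-2Kb moves independently of the effect you want. Class I molecules need peptide to leave the endoplasmic reticulum efficiently and stay on the surface, so suddenly degrading a large store of ovalbumin could raise both signals. I expect SIINFEKL to remain a minority, making that rise modest, but a ratio would then penalize your best compounds, and a rule requiring flat H-2Kb could fail them.

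The opposite error is worse. A compound that slows translation cuts the supply of ordinary peptides while stored ovalbumin remains available for degradation. Total H-2Kb could fall, and the ratio would reward toxicity. Nor does a flat total prove specificity, since a stressed cell could process more ovalbumin without changing its overall surface level.

Fc binding and autofluorescence are reasonably covered by blocking and background subtraction, and parallel wells rule out competition between the antibodies. The live gate removes sticky dead cells, although with a toxic compound it leaves you describing only the survivors. The immunoblot shows that the fusion disappears, but cannot establish that this caused the extra presentation.

I would therefore keep total H-2Kb out of both calculations and report it alongside them, as its own fold change with viability. Calculate induction as background-subtracted 25-D1.16 signal divided by that of DMSO at the same time on the same day, then take the geometric mean across the three days. If the DMSO signal is barely above background, as it may be with a stable antigen, report a lower bound so that a noisy denominator cannot set the ranking.

For specificity, add wells containing each compound plus an excess of a non-degrading FKBP12(F36V) ligand, with ligand alone as their baseline. Pass a compound when induction is reproducible, the fusion is lost, and competition largely prevents both, using dTAG-13 to set the cutoff. I am confident this is the sounder test, because an interferon-like or stress response should persist when the binding site is blocked.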